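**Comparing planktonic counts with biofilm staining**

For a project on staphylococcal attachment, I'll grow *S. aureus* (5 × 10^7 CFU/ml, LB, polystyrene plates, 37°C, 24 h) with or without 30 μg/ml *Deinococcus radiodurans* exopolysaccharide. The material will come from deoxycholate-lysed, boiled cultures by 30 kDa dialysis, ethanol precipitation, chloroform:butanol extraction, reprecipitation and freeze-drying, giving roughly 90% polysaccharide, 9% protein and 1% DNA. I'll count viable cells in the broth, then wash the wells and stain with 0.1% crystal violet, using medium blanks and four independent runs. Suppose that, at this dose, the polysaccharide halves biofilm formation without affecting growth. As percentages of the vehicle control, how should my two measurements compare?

Consider what a cell goes through in your well. It meets the polysaccharide while sinking towards the polystyrene, divides for several hours, and spends the rest of the day in stationary phase as nutrients and oxygen run short. On your supposition, it divides just as well in treated wells but is less likely to end up firmly attached. Attached cells then survive the washes and bind dye, along with their matrix, so the stain reports the state you care about.

A cell that fails to attach is still alive, though, and joins the population you count. Could that raise the broth count appreciably? If a tenth of the control cells are attached, releasing half of them increases the broth count by about 6%, and if a fifth are attached, by about 13%. For a 50% increase, half of all the cells would have to be in the control biofilm. In plain LB, S. aureus usually forms a modest film beneath a dense culture, so the shift will probably be lost in plating scatter.

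The cell could also change state between sampling and plating. A short wait in diluent will neither kill it nor let it multiply appreciably, but it may settle or stay in a cluster that yields only one colony. The polysaccharide would have to change average cluster size substantially to distort the comparison, and nothing here suggests that it does. Resuspending the loose cells gently and consistently, then vortexing the withdrawn sample, should be enough.

Expect blank-corrected crystal violet staining at about 50% of the vehicle control and broth viable counts at about 100%, perhaps slightly higher. That pattern would support reduced biofilm formation without a loss of viable yield at 24 hours.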